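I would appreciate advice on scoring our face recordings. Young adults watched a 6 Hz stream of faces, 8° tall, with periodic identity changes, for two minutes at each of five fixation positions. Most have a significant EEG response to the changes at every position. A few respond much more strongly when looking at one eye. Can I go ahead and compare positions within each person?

Yes, you can. Such comparisons become unreliable with faces around 3°, where weak responses leave only about one adult in seven significant throughout, without evidently abolishing fixation differences. Yours are 8°, on the plateau that begins near 6.7°, so that concern does not apply.

Take each person's five baseline-corrected amplitudes and flag any exceeding their median by 2.5 scaled median absolute deviations. Confirm flagged preferences in another recording. Keep all five positions, since fixating just below the nasion is merely a compromise for when only one is possible.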